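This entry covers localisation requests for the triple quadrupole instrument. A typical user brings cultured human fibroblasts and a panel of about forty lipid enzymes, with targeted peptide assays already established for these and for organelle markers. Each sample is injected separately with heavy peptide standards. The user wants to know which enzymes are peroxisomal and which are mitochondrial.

1. Start with differential centrifugation. A light equilibrium gradient, such as 8–18% iodixanol, can leave these organelles close together because it sorts by density. Pelleting also depends on diameter squared, which probably explains why it can resolve them better.
2. Homogenise gently in isotonic sucrose without detergent to preserve the organelles. Remove intact cells at 200 × g.
3. Take nine pellets at rising force, ending near 120,000 × g, and retain the supernatant. Fine steps reveal different distributions even when every pellet is mixed.
4. Scale each protein's ten amounts to total one, because location lies in profile shape, whatever the detector.
5. Divide the mean Euclidean distance between marker sets by each set's mean internal distance. Values near one mean that the classes should be merged.
6. Watch peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion, since these are the likeliest overlaps. Monitor endosomes too, as they can mimic peroxisomes.
7. Run the markers alone before booking the full panel. Evidence for this preference is narrow, and laboratories' experiences differ.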